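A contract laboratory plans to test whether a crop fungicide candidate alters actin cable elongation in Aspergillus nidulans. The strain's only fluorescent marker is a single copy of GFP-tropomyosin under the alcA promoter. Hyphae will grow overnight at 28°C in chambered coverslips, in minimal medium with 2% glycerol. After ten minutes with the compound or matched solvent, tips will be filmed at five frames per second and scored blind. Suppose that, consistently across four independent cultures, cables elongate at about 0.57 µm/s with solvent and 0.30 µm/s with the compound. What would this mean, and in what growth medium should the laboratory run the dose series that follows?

Everything we see depends on GFP-tropomyosin, so let's begin with how much the hyphae make overnight. The alcA promoter is repressed by glucose, strongly induced by ethanol or threonine, and derepressed on glycerol. In 2% glycerol we should get modest expression from the single copy, which suits a marker that can stabilize actin filaments when overabundant. That much carbon is also unlikely to run out in an overnight culture sparse enough for imaging.

The protein then binds along cables, with the remainder in the cytoplasm. Tagging might shift the baseline rate somewhat, but both groups carry the same tag. Could the compound merely be turning down alcA? Ten minutes is too short for that to deplete much of a protein pool built overnight, and dimmer cables wouldn't in themselves extend at half the speed. The matched control covers solvent and the disturbance of adding liquid.

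At the microscope, cable ends advance about 0.11 or 0.06 µm per frame. Single steps are small, but over a few seconds both rates give readily measurable distances. Cables that leave focus or collapse go unscored, so our rates describe those we can follow. Missing completely stalled cables would tend to understate the inhibition. Blind scoring and agreement across four independent cultures make observer bias or one bad chamber unlikely.

That leaves a drop of about 47%, which could arise at actin, at formin, or further upstream in the cell's physiology. The laboratory asked whether elongation changes, and any of those routes answers yes. Nor does anything argue for different growth conditions, since glucose would suppress our only marker and strong induction could perturb the cables.

We can be confident that the compound roughly halves actin cable elongation under these conditions, although this doesn't identify its molecular target. The laboratory should run the dose series in the same minimal medium with 2% glycerol.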